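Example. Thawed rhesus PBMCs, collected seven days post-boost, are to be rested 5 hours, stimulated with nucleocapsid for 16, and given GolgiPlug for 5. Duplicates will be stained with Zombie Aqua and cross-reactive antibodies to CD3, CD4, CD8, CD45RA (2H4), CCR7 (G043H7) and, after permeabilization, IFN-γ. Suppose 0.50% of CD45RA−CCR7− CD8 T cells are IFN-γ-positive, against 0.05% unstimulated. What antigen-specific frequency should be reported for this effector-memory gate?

The frequency to report is **0.45% of CD45RA−CCR7− CD8 T cells**, described as the background-subtracted, nucleocapsid-specific IFN-γ response.

The stimulated wells contain both cells responding to antigen and cells that would have scored positive anyway, through spontaneous cytokine production or nonspecific staining. The unstimulated wells estimate that second contribution. Subtracting the duplicate means gives 0.50% − 0.05% = 0.45%, or about 450 responding cells per 100,000 cells in the gate.

One might wonder whether the background is high enough to make this estimate fragile, particularly in thawed cells taken only a week after a boost, when some T cells may still be activated. For that to matter, the unstimulated value would have to approach the stimulated one. Here it is only a tenth as large, and even if the true background were twice that measured, the net result would move only to 0.40%. Any activation carried over from the animal is also shared by both sets of wells, as are the effects of thawing and resting.

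The staining supports this reading. Zombie Aqua allows dead cells, which bind antibodies nonspecifically, to be excluded. The antibodies recognise the rhesus proteins, and five hours of GolgiPlug lets IFN-γ accumulate inside responding cells for detection after permeabilization.

Both percentages have the same denominator, namely live CD3+ CD8+ cells that are CD45RA−CCR7− at staining, so no further scaling is needed. The result would read: “Seven days after boosting, 0.45% of effector-memory CD8 T cells produced IFN-γ in response to nucleocapsid, after subtraction of the unstimulated background.”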